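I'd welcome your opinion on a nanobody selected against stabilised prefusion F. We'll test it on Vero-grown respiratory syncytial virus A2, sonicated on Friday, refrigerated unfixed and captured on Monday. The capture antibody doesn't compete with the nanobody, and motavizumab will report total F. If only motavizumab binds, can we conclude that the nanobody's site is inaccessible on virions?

Most people would suspect masking by the capture antibody, but you say the two don't compete.

I'd focus on the idle weekend. A fragile component can disappear during a cold hold, and its absence then passes for failure to bind. In bead pull-downs, a truncated protein can degrade in chilled lysate, possibly through the proteasome, and so appear unable to hold its partner.

Your fragile component is prefusion F. Motavizumab also binds its refolded product, so that control would reassure you while you rejected a possibly excellent nanobody.

On unfixed A2, prefusion F can be scarce after sonication and is almost gone after three days at 4 °C. Time the harvest for high prefusion signal, starting around 60 hours, omit sonication and test that day, alongside prefusion-specific AM22. If Monday is unavoidable, fix fresh at about 0.05% formaldehyde for 12–24 hours at room temperature, confirming that both control antibodies still bind.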